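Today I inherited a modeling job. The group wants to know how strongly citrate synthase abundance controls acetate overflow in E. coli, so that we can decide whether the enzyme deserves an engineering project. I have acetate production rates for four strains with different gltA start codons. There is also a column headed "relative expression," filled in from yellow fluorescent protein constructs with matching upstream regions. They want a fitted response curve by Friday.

My difficulty is the horizontal axis, because nobody has measured citrate synthase. A start codon's relative strength can change severalfold when the gene behind it changes, and even the usual starts may reverse order. Matching the upstream regions doesn't fix that. My fitted slope could have the wrong size or even the wrong sign.

I'll quantify the protein in the four strains first, piloting each over widely spaced dilutions without presuming which is weakest. I'll also check early gltA codons for another in-frame start that could hold expression up.

To fill gaps in the range, I'll randomize the three start bases on gltA itself, confirm that the pool is balanced, and screen around 100 clones by enzyme activity. I'll keep low, middle and high clones whatever the reporter predicts, sequence and rebuild them, and measure protein, acetate and biomass alongside the parent. Only then can I fit acetate rate against abundance.

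Few genes have been examined this way, so I don't know how large the mismatch will be here. Plotting my protein values against that column will tell me.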